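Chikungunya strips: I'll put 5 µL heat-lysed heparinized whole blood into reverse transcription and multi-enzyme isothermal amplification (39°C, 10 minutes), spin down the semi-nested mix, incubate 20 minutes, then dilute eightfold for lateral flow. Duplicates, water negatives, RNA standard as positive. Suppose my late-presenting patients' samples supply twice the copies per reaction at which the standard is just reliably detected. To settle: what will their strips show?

A viral RNA molecule in blood is protected until heating opens its particle. It then meets blood RNases, some of which survive heating, and may be cut during cooling and transfer or trapped in coagulated protein. The standard, presumably purified RNA in clean diluent, faces none of this.

Surviving RNA enters the reaction alongside heparin, which is heat-stable and competes with nucleic acid for reverse transcriptase, polymerase and other binding proteins. Recombinase-based amplification tolerates some crude material, but 5 µL is a substantial load of heparinized blood, with no extraction to remove inhibitors. The semi-nested stage cannot recover RNA that was never copied.

The margin is only twofold, so a combined loss of more than half takes these samples below reliable detection. Inhibition and degradation together are likely to exceed that, although their exact size needs measuring.

The strips will therefore probably show control lines with absent or faint test lines, giving false negatives and some discordant duplicates, while the standard and water controls look correct. Use extracted RNA from EDTA plasma, or establish the detection limit in identically treated heparinized blood, and include an internal RNA control. Add IgM serology for late presenters, since a negative strip will not exclude infection.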